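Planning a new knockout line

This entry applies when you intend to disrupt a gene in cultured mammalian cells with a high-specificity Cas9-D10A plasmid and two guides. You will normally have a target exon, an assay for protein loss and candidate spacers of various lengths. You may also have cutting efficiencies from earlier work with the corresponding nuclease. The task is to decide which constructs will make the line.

1. Choose the nickase first, normally eSpCas9(1.1)-D10A, because guide performance depends on the enzyme.
2. Never remove a candidate for nuclease activity or spacer length alone. This is the essential rule, since poor cutters, including extended and truncated guides, can work well in D10A pairs.
3. List all opposite-strand, PAM-out pairs up to about 100 bp apart. Give guides several partners, because success may depend on the partner.
4. Make paired nickase transfections your first experiment, with three independent replicates and constant total DNA, so that you fairly compare what you will actually use.
5. Include non-targeting and single-guide controls to establish baselines. Lone nicks give too little knockout to rank guides.
6. Divide background-subtracted knockout at about day 10 by the transfected fraction at about day 3 to correct for delivery.
7. Eliminate guides only when all their pairs clearly fall behind, because small gaps may be noise.
8. Repeat the best pairs and sequence across both nicks. Evidence for rescue is limited to a few targets, so yours needs its own confirmation.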